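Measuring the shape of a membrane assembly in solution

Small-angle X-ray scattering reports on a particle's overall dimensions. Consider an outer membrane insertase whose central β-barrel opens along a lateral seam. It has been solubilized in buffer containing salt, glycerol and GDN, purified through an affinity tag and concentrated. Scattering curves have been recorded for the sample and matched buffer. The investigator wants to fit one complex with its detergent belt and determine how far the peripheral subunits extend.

The lateral seam is the detail to notice, because it can expose edge strands through which two barrels pair in detergent. Scattering gives extra weight to larger particles, so a fit may mistake dimers for extended subunits. Removing the dimers chromatographically sacrifices protein.

Examine the concentrate by blue-native PAGE first. A monomeric sample needs no treatment, and a native oligomer should be preserved. For artificial pairs, repeat the purification in the cold with 200 mM arginine present from solubilization until the protein leaves the affinity resin. Adjust the pH after adding it. Leave it out of the size exclusion buffer, which also supplies the scattering blank.

Arginine probably weakens nonspecific contacts, although its mechanism and best dose are unsettled. Compare treated and untreated concentrates on native gels, choose the lowest dose giving mostly single complexes, and verify subunit composition by SDS-PAGE.

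Other additives can be identified by monitoring aggregation and unfolding during a thermal ramp. Such hits remain candidates until they have been included at extraction and have passed the native gel test.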